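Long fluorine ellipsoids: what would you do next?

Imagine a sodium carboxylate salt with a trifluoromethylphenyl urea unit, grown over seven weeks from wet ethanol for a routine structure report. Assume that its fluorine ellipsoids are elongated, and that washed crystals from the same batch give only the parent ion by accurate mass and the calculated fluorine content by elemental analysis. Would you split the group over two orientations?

A hasty reassignment of those atoms as oxygens would put the wrong compound in your report. The temptation is understandable, since one salt of this family does turn its aryl CF₃ into COOH over weeks in aqueous ethanol, and its relatives might too. That matters when an aged crystal's composition is still open. Your washed crystals have the parent mass, with nothing 23.998 Da below it, and all their fluorine. Those results describe the crystals themselves, so they settle the identity.

Take two sets of three fluorine positions from the difference map and assign them to separate parts. Refine their occupancies with the total fixed at one. Restrain the C–F bonds to about 1.33 Å and make the F···F distances within each set similar, which should give angles near 106°. Add moderate displacement restraints, refine anisotropically and see that the ellipsoids and residual peaks improve.

So yes, model rotational disorder, and submit the structure as the CF₃ salt with the restraints described in the CIF.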